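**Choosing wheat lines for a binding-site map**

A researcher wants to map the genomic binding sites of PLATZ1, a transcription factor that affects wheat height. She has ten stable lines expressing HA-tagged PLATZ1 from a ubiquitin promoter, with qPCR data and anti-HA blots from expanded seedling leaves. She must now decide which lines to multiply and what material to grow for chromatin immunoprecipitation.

Both decisions should wait for blots of the tissues where native PLATZ1 is most active. Expanded leaves can contain abundant transcript without detectable protein, apparently because the proteasome removes it. Relying on them risks discarding useful lines and preparing chromatin with almost nothing to precipitate.

At about the four-leaf stage (Waddington 3), peel away the leaves and collect the apex with its unelongated nodes. Stems just beginning to elongate, nodes included, also serve. Grow spare transgene-positive siblings, since dissection destroys the shoot. Blot these samples beside leaves and matching nontransgenic tissues, looking for a band at 32 kDa. Then compare every line at one stage in the successful tissue, and harvest that tissue for chromatin.

To investigate a blank line, incubate its leaf protoplasts with 50 µM MG132 or DMSO alone, extracting at zero, two and four hours. An inhibitor-dependent band suggests proteasomal turnover.

The tissue evidence is qualitative, and band strength may not predict function. Because tagging can weaken PLATZ1, test mutant complementation before paying for sequencing.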